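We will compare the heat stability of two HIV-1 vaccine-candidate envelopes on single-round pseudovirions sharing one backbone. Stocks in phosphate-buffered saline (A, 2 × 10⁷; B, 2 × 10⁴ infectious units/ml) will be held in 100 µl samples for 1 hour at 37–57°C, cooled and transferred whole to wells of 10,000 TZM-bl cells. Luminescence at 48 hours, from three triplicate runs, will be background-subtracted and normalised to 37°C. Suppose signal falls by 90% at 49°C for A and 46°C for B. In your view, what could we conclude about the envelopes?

The stocks differ a thousandfold in titre, and both go onto the cells undiluted. A 100 µl sample of A contains 2 × 10⁶ infectious units, or about 200 per cell, whereas B supplies 2 × 10³, or about 0.2 per cell. B is near the range where luminescence tracks infectious dose. A is far above it, with essentially every cell infected many times over and the reporter saturated.

This matters because A can lose most of its infectivity before its signal moves. Even after 99% inactivation, it would still deliver about two infectious units per cell. As a rough estimate, if the signal plateaus at a few units per cell, reducing it to a tenth requires around 99.9% inactivation. For B, the same fall in signal requires only about 90%. The two temperatures therefore mark very different amounts of damage. Normalising to 37°C cannot correct this, because A's reference value is itself saturated, and replication will simply reproduce the bias.

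The bias makes A look more stable, and it is large enough to explain the whole gap. With roughly first-order inactivation, going from one log of loss to three in an hour needs only a threefold faster rate, which a 3°C rise can readily produce for protein denaturation. Identical envelopes could give this result, and A could even be the less stable one.

We could conclude that heat inactivates both pseudoviruses and that B loses about 90% of its infectivity near 46°C, but we could not rank the envelopes. Titrate both stocks to establish the linear range, dilute A roughly a thousandfold to match B in the same buffer and protein content, and repeat the heating series. A shift that persists at matched, non-saturating inputs would support a more heat-stable functional envelope on A.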